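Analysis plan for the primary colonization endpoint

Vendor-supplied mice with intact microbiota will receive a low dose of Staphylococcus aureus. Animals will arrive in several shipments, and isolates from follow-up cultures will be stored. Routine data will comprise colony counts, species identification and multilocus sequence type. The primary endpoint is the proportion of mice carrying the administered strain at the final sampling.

Counting every sequence type match as a success could make failed colonization look complete, because purchased mice can carry residents of that type, including ST8, and yield only those residents. We will therefore culture nasal and fecal samples from each shipment before dosing and exclude carrier cages. Fourteen random colonies per positive mouse will be spa typed alongside the stock and baseline isolates. Matches will require whole-genome confirmation if residents share the spa type or baseline status is unknown. Only animals with confirmed inoculum will count as colonized.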